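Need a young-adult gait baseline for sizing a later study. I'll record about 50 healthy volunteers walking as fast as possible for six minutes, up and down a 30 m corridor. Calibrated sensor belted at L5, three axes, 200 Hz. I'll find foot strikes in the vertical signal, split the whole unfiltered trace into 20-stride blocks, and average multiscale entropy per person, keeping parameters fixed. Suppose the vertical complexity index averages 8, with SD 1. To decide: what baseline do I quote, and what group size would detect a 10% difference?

The feature I'd examine first is the turning. At a fast stride length of roughly 1.7 to 1.9 m, your volunteers cover the corridor in 16 to 18 strides, so practically every 20-stride block includes a turn. Averaging won't remove that contribution, and you can't simply discard the affected blocks.

Its size is probably modest on your chosen axis. A turn occupies roughly two or three strides and mainly changes yaw and horizontal acceleration, while the vertical signal keeps its stepping pattern at lower amplitude. If those strides lose a third of their amplitude, the block's standard deviation, which normally sets the entropy tolerance, falls by only about 3 to 4%. The tighter tolerance tends to raise entropy, while the quieter stretch tends to lower it. My rough expectation is a net shift of a few percent, shared by groups following the same protocol. Even a 5% shift in the mean would move your sample size by only about three people per group.

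Quote 8 with SD 1, with a 95% confidence interval of about 7.7 to 8.3, as the baseline for fast 30 m shuttle walking with turns included, stating the sampling rate and entropy parameters. It shouldn't be labelled a straight-walking norm. A 10% difference is 0.8 SD, requiring about 26 people per group for 80% power at two-sided 5% significance, or 34 for 90% power. Keep the same protocol in the later study, and allow more participants if its population is likely to be more variable.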